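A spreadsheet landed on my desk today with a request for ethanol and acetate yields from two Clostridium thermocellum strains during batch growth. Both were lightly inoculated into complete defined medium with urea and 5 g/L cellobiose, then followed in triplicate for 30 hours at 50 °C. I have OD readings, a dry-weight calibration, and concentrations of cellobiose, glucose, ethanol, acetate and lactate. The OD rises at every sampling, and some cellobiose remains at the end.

Data like these come from letting a small inoculum multiply in a fully supplied medium and stopping the sampling before the sugar runs out. Cells and products accumulate together, and the leftover cellobiose reflects when the last sample was drawn.

Residual sugar after more than a day would worry me if someone had halted growth by withholding nitrogen. That treatment also stalls fermentation in this species, perhaps because some glycolytic enzymes depend on ammonium, and long assays of arrested cells are better done under sulfur limitation. These bottles, however, received complete medium with urea, and the cells were still multiplying at the end. The request concerns growth, so ordinary batch calculations are right.

1. I'll plot OD, sugars and products against time for each bottle and look for obvious sampling or dilution errors.
2. I'll convert OD to dry weight and choose a comparable stretch of growth for the two strains.
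3. I'll subtract the concentrations at the start of that stretch, so that products carried in with the inoculum aren't counted.
4. I'll take the molar decrease in cellobiose and deduct half the molar increase in glucose, because sugar that was merely split has not been fermented.
5. I'll divide the moles of each product formed by that corrected amount to obtain its yield.
6. I'll check that the carbon in products and new cells doesn't exceed the carbon used, remembering that carbon dioxide wasn't measured. I expect mostly acetate and ethanol in broadly similar amounts, although the strains may differ.
7. I'll work out each bottle separately, then give the mean and spread for each strain.

I can do all of this from the existing spreadsheet, with no new cultures. My report will identify the numbers as yields of growing cells in complete medium at 50 °C and state the time window used.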